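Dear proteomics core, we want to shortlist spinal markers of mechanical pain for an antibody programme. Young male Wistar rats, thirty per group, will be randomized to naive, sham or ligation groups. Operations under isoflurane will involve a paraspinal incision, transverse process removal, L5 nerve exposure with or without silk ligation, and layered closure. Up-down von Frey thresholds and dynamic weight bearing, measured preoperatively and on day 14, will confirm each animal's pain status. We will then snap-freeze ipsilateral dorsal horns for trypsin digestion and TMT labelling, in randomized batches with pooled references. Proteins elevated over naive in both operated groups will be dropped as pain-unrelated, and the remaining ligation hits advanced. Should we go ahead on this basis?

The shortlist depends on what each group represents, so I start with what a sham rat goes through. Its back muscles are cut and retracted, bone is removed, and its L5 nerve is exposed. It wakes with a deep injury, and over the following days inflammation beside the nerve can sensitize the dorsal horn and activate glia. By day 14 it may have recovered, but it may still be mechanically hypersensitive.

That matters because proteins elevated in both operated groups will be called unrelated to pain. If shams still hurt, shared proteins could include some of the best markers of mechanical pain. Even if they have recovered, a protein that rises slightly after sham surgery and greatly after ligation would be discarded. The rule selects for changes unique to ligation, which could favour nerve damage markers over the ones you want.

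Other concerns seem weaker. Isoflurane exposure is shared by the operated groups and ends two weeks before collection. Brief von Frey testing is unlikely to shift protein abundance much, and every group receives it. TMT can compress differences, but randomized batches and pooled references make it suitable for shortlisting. That leaves the claim that behaviour will confirm pain status. Could a rat pass both tests and still be sensitized? I picture two rats that walk evenly and first withdraw at the same force. Given a much stronger filament, one simply lifts its paw, while the other pulls away and licks it. The second is hyperalgesic, yet your measurements would score them alike, because up-down testing neither explores strong forces nor grades the reaction. If day-14 shams resemble that rat, their apparent recovery would lead you to discard real pain markers. Sham outcomes vary between laboratories, so I would test this here.

I would proceed with graded testing added before surgery and on day 14, applying filaments up to about 100 g five times each and scoring from 0 for no response to 4 for licking or biting. I would compare the change in area under the operated-side curve, above the preoperative threshold, with that in naive rats. Shared proteins would stay on the list unless this excludes meaningful residual hyperalgesia in the shams.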